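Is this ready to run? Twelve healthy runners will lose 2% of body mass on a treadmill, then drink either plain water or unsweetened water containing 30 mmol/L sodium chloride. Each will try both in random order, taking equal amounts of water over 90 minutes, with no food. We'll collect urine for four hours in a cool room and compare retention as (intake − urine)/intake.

Best answer: Your formula assigns everything unaccounted for to a single destination, which overstates it if there are other sizeable ones. It is like weighing a seaweed precipitate as pure alginate when other polysaccharides have come down with it.

In rehydration work, the troublesome extra is stool water. After hard exercise, concentrated milk drinks can leave carbohydrate unabsorbed, even in people without known lactose intolerance, and the added bowel losses can wipe out a urine advantage.

But that takes a poorly absorbed load, and your drinks contain no carbohydrate at all. Water and dilute salt are readily absorbed by a healthy gut, and you have matched water intake. These are the conditions in which urine-based comparisons work. Run it as written, collect every void, and compare the drinks within each runner.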